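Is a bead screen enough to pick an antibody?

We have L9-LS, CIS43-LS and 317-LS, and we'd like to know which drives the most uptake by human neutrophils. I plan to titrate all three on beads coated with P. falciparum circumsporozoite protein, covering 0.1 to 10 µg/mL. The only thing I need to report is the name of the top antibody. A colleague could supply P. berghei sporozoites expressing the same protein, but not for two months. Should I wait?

Go ahead with the beads. Picking the leader among these three is a job they do well, and L9-LS comes first with both beads and live sporozoites.

Beads mislead when you use their active concentrations to decide how much antibody parasites need. Their uptake is largely gone below 100 ng/mL, whereas potent antibodies give robust uptake of those sporozoites at just 5 ng/mL. Some finer bead differences, such as the advantage of engineered L9 over L9-LS, also fail to appear on parasites at that dose. Your report names only the best of the three LS antibodies, so it involves neither a parasite dose nor one of those comparisons.

Run your usual dilution series, making sure it includes points above 1 µg/mL, where the bead signal is clear. Use the same bead batch and neutrophil donor across the antibodies in each run, and include your normal negative control. Then report the top antibody from those curves, without waiting two months for parasites.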